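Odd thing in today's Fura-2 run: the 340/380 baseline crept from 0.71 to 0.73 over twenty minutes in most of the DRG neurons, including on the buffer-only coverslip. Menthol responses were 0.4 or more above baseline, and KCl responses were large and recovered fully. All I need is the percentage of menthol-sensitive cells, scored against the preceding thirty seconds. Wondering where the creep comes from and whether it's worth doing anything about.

It isn't worth fixing. A drift of 0.02 over twenty minutes is about 0.0005 per thirty seconds, negligible beside responses of 0.4, and full recovery after KCl suggests healthy cells.

Since it also happens in buffer alone, menthol isn't responsible. The likely sources, in order, are:

1. Slight bleaching or dye loss is changing the contribution of background at each wavelength.
2. Resting calcium is rising a little with time on the rig.
3. The bath temperature or lamp output is settling.

Score against the preceding thirty seconds as planned, using a fixed threshold such as a rise of 0.1, with KCl-responsive neurons as the denominator. Running the same rule on the buffer-only coverslip will give you a false-positive rate.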